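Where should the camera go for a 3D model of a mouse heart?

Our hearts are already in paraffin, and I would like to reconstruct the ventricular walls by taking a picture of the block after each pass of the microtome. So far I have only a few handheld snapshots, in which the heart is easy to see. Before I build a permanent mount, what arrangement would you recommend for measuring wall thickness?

Most people point the camera straight at the block, but that also records muscle lying under the wax, which can make walls look too thick.

Put a broad lamp and the camera on opposite sides at Brewster's angle, arctan(n) for refractive index n, or around 57° from the perpendicular. Turn a polarizer to pass the s-polarized glare. Expect faint tissue and strong scratches at this stage, probably because the reflection mainly shows the wax finish.

The adjustment that matters most comes next. Without touching the camera or polarizer, move the lamp up a few degrees and point it down at the block. Shoot the same face at several heights. If scratches overwhelm the anatomy, go farther. If submerged muscle appears, come back. Put up with some striping, since eliminating it brings depth back into the picture.

Clamp everything before choosing thresholds, as brightness relationships can flip. Use a telecentric lens, and undo foreshortening with an affine fit to a grid photographed at the cut face.

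This advice rests on limited experience with brain, so try a spare heart and compare its walls with stained sections.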